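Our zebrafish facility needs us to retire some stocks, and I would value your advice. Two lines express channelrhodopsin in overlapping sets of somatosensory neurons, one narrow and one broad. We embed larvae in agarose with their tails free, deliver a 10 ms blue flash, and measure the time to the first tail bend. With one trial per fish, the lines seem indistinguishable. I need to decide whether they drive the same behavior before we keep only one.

Keep both until you have tried a second waveform. A flash forces the labeled neurons to fire almost together, and different populations can then trigger the same escape. Slowly increasing light may pull them apart. You also need repeats, because one trial cannot reveal whether an individual fish is erratic.

Have the LED climb linearly from darkness to a fixed maximum over 15 s, switching off at the bend. Set that maximum in a pilot so that the more responsive line moves at about 1–2 s, and apply it to both. Give each larva at least seven ramps plus flashes in balanced order, resting it for at least two minutes between stimuli.

For every fish, compute median ramp latency and SD/mean, then compare lines with fish as replicates. Plot cumulative distributions by waveform, censoring and counting nonresponses.

This advice extrapolates from a small amount of mouse work. Larvae can see blue light, so expose opsin-negative siblings to complete ramps to check for visual, thermal and spontaneous bends. Inspect trial order for habituation too.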